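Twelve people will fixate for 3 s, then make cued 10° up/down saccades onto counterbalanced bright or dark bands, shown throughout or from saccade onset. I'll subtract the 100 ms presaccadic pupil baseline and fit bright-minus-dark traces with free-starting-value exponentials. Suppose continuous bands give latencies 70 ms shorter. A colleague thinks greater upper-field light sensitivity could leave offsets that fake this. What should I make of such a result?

Your colleague's concern comes from moving a design that works neatly with left and right targets, where sensitivity is roughly symmetric, onto the vertical axis, where it isn't. A bright-above display could well leave the pupil smaller, and after 3 s it may still be settling.

But look at what enters your subtraction. Bright-target trials combine upward saccades on bright-above displays with downward saccades on bright-below displays. Dark-target trials use those same two displays with the directions reversed. The offset and any residual settling therefore appear equally on both sides and cancel, as do gaze-angle errors in measured pupil size. Baseline subtraction and the free starting value absorb what little offset remains. Faking 70 ms would take a substantial imbalance producing a sloping difference trace, so just weight the four combinations equally after exclusions.

Display lag could also delay the saccade-onset condition. However, a 10° saccade lasts roughly 40 to 50 ms, so an ordinary gaze-contingent update arrives before landing and is unlikely to cost anything near 70 ms.

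I would read the result as a real head start when the target's brightness is visible beforehand, consistent with the light response beginning during saccade preparation. Upper-field sensitivity doesn't explain it in this counterbalanced design.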